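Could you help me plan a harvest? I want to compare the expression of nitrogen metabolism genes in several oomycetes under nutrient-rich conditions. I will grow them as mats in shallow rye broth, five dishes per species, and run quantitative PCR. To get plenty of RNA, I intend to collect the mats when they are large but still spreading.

Measure free amino acids in every dish's deproteinized broth at harvest, against uninoculated broth, before accepting its RNA. In this medium, *Phytophthora infestans*, *Phytophthora mirabilis* and *Pythium ultimum* consume about half by 20% surface coverage and almost everything by 80%, while continuing to grow. Large mats could therefore pass off responses to depletion as species differences. Pilot each of your species, starting near 20% coverage, and aim for similar leftovers. Keeping cultures with 40–70% remaining is a sensible, though unvalidated, first rule. Throw out those with less.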